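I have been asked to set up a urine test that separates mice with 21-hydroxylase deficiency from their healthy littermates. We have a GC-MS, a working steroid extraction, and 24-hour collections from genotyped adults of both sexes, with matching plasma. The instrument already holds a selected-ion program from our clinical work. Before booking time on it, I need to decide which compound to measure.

A quick run on the clinical program could make affected mice look normal. Adult mouse adrenals lack CYP17A1, so the steroid that builds up is progesterone rather than 17-hydroxyprogesterone. Switching to pregnanediol or 11-oxo-pregnanediol would deal with only that difference. Mice also hydroxylate steroids heavily, characteristically at position 6, so a prediction from human metabolism has too few hydroxyls. Those simpler compounds have not been shown to fail, but watching only their ions could hide the informative peak.

My target in both sexes is therefore tetrahydroprogesterone with three additional hydroxyl groups, tentatively at 6, 11 and 16. Tetrahydrocorticosterone can only support the result in females. It is undetectable even in healthy males, so its absence there tells me nothing.

1. I will acquire full scans and compare mutants with wildtypes within each sex, keeping the peaks that our human library cannot name.
2. I will look for a mutant-enriched compound fitting C21H34O5, nominal mass 366. Methyloxime-trimethylsilyl derivatization adds 29 per ketone and 72 per hydroxyl, giving 366 + 29 + (4 × 72) = 683, with fragments expected at m/z 652 and 562. These are calculated values that I must confirm.
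3. I will examine the entire spectrum and the retention index, since tetrahydrocortisol has the same formula.
4. I will pick quantifier and qualifier ions from the spectrum I actually obtain. Unless I find an authentic standard, the identity stays tentative and the amounts semiquantitative.
5. I will set a cutoff for each sex, try it on a separate group of genotyped mice, and check that positive animals have high plasma progesterone.

The evidence behind this marker is limited to one line at one age, and its stereochemistry, diagnostic accuracy and response to treatment are unsettled. If our strain, mutation or sampling age changes, I will go back to step 1.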